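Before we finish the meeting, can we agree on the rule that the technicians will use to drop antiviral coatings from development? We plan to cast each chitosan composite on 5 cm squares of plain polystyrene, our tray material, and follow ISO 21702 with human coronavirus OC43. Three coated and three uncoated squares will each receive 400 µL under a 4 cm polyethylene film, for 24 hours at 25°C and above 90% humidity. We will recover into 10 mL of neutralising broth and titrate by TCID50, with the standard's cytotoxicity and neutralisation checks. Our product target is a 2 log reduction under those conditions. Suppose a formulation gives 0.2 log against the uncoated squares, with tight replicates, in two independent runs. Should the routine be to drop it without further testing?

A result of 0.2 log means about 37% less infectious virus, against a target of 99%. TCID50 endpoints typically wander by a few tenths of a log, but tight replicates in two independent runs leave no realistic room for a 1.8 log shortfall to be noise. So I need to ask whether something systematic could hide a coating that works.

My first thought is that OC43 might die on the bare polystyrene, leaving both sets of squares near the detection limit. But the film and high humidity prevent drying, and the standard already requires adequate recovery from the untreated squares. A run with collapsed controls would be invalid and never reach this rule. Nor is plain polystyrene an unfair comparator, since it is the tray we would otherwise use.

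Could the recovery mislead me? Incomplete neutralisation, or virus sticking to the chitosan, would lower the coated titre and flatter the coating. Toxic leachate could mimic viral damage to the cells and so conceal a reduction, but the cytotoxicity check covers that. Poor contact also seems unlikely to explain it, because 400 µL under a 4 cm square film is a layer only 0.25 mm deep, held there for a full day.

Then there is the chemistry. Chitosan loses much of its charge near neutral pH, and protein in the inoculum may foul it, so a formulation might do better in acidic or cleaner conditions, or against another virus. However, our target is defined under exactly these conditions. Those would be explanations for failing it, and would give me no reason to retest. Likewise, a shorter exposure would hardly reveal killing that 24 hours missed.

Yes, I would make that the routine, and I am highly confident in it. A formulation giving 0.2 log in two valid, independent runs is dropped without further testing.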